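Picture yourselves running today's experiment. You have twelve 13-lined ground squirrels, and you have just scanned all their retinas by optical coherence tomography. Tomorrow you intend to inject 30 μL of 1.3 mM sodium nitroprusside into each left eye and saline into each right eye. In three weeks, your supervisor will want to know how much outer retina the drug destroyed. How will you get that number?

Most of you would compare left with right. But at this dose, nitroprusside can damage the saline eye as well, sometimes just as badly. If both retinas lose a third of their thickness, your comparison says that nothing happened.

So change tomorrow's plan. Randomly set aside some squirrels, balanced for age and season, to receive saline on both sides. They are your controls.

Rescan everyone on days 1, 3, 7, 14, and 21, but judge thinning only from day 14, once the early distortion has settled. At several matched spots in each eye, divide the new thickness by today's and subtract the result from one. Average that loss across drug eyes, then subtract the control average, counting each squirrel once. There is your number.

Now do the same for the saline eyes of the dosed animals, because they are a result too. Grade them masked and report how many have lesions.

We don't know the mechanism, and the evidence is slim. Nor can you assume that leaving the second eye uninjected would protect it.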